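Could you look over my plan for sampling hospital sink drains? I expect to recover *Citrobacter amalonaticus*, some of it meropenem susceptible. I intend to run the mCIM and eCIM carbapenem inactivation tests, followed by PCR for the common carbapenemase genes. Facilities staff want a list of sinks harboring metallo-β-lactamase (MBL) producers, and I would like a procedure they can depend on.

Add a confirmation stage for double positives with no MBL gene. In the related *C. sedlakii*, meropenem-susceptible isolates with extra SED-1 gene copies can give that pattern without an MBL. Treat this as something to check for in your species.

List those sinks as unconfirmed and keep control measures in place. Don't clear them on PCR or susceptibility, since an MBL such as IMP-27 can slip past both.

Rerun the mCIM in two tubes, one with an imipenem disk and one with imipenem-relebactam, using a 1 µL loopful per 2 mL broth for four hours at 35°C. A zone that returns even partly with relebactam supports a serine enzyme, which could still be KPC.

Is this certain to work? No. It has no established cutoff, and its performance on low-MIC MBL producers is unsettled. Judge each run against KPC, NDM and carbapenemase-negative controls, and sequence anything unresolved, especially when recovery is absent or doubtful.

List every sequence-confirmed MBL. Clear the other sinks only when inhibitor or sequence evidence argues against an MBL and serine carbapenemases are excluded.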